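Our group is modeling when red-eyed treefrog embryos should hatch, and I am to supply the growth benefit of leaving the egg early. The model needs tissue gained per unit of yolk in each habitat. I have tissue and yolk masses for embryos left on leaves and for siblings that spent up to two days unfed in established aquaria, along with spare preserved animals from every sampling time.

Established aquaria have biofilm, which hatchlings could swallow once their mouths work. Any resulting growth would enter our model as a yolk benefit and make early hatching look too profitable. I will dissect spares from both habitats, record yolk, foreign matter and feces separately, and estimate the parameter only from ages before ingestion shows. Scraping out later guts would leave food-built tissue behind. I have no measured correction for that, so if no early interval qualifies, I will supply overall growth and flag that it may include feeding.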